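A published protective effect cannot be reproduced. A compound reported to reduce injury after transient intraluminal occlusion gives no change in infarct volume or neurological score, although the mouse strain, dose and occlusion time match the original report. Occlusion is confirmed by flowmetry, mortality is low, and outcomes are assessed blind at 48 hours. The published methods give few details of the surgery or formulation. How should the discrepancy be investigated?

My best bet is that the two laboratories are producing different injuries, with the filament the first suspect. Flowmetry confirms that cortical flow fell, but says little about endothelial damage, deep ischemia or capillary reflow. I would check these in order.

1. Compare filaments and reperfusion. Bare heat-blunted, poly-L-lysine-coated and silicone-coated nylon can differ in vessel injury and secondary thrombosis, while long coatings block additional branches. A compound that protects reflow may have nothing to correct after a clean withdrawal. Match the tip material and dimensions, any heparin use, and whether the common carotid is reopened.

2. Verify exposure. The same nominal dose can behave differently with another salt, vehicle, route or injection time. Confirm identity and purity, assay the dosing solution after any filtration, and measure plasma and brain levels plus target engagement in three or four mice per time point.

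3. Match anesthesia and temperature. Isoflurane can mask protection, and drug-induced hypothermia can create it. Hold mice at 37°C during surgery and record temperatures through recovery. Match sex and age too.

4. Examine precision. Small studies tend to overestimate effects, so check whether your confidence interval excludes a worthwhile benefit. With a standard deviation of 30% of the mean, detecting a 25% reduction at 80% power takes about 24 mice per arm.

The quickest start is to ask the authors for their surgical protocol, formulation and a few filaments while you check exposure. Compare vehicle groups as well. Different infarct distributions or flow recovery point toward surgery, whereas similar controls point toward drug delivery or chance.

Then run one randomized, blinded comparison of drug and vehicle under both protocols, with exclusions fixed beforehand, and test the treatment by protocol interaction. If the authors do not respond, compare bare and silicone-coated filaments. If the compound acts on platelets and controls reperfuse almost fully with both, consider piloting collagen-coated nylon, which may add thrombosis for it to act on. Should a well-powered study with confirmed exposure remain negative, publish it as evidence that the effect is not robust.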